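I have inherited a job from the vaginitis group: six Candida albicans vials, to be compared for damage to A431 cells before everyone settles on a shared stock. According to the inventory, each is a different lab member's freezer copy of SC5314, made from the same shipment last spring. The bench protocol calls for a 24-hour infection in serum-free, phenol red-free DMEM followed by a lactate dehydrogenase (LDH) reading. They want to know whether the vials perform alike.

I should run this in DMEM, just as the protocol says. Six vials from a vaginitis group did make me pause, because patient isolates from that site usually make poor hyphae in serum-free DMEM. With little candidalysin delivered, they can sit at background while the reference strain does plenty of harm. For a panel like that I would use RPMI-1640. But the inventory says all six are the reference strain, which filaments well enough in DMEM to give reproducible damage. I have no reason to change the medium the group will actually use.

First I will streak the vials, check their purity, and grow the cultures side by side so that handling is the same. I will seed a 96-well plate with about 50,000 A431 cells per well, let them reach confluence, and take the serum away overnight.

In the morning, each well gets 100 µL of fresh assay DMEM, then 100 µL of washed yeast in that medium. At one yeast per hundred cells, I need 500 for 50,000 cells, which means diluting to 5,000 per mL. Careless counting could easily masquerade as a difference between vials, so I will plate some of each inoculum too. All six go on one plate in replicate, along with wells that get no yeast.

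After 24 hours at 37°C and 5% CO₂, I will look for hyphae and make sure the uninfected cells are healthy. Then I can give the plate a gentle spin and take the supernatants for LDH.

I will name the earliest vial as comparator beforehand and score the others as 100 × (vial − uninfected)/(comparator − uninfected). Three separate days should give me a sense of ordinary scatter. If one vial keeps falling short despite a correct inoculum, I will take that as a problem with the stock and set it aside. Otherwise, any of them can serve.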